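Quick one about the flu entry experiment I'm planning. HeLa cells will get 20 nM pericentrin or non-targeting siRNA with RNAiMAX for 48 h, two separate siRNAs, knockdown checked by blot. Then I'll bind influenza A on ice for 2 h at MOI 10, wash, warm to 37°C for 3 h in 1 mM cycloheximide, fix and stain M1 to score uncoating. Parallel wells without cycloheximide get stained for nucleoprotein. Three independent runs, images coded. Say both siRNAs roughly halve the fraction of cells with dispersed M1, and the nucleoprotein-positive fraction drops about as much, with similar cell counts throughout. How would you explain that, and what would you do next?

Binding on ice synchronises entry, and cycloheximide blocks new protein synthesis, so the M1 you stain came in with the virions. It stays punctate while particles are intact and disperses once the envelope has fused with a late endosome and the M1 shell has come apart. Dispersal therefore reports on every step up to and including uncoating. Without cycloheximide, strong nucleoprotein staining also requires nuclear import, transcription and translation.

The simplest explanation is that pericentrin is needed for efficient entry, at or before uncoating. Since nucleoprotein falls about as much as M1 dispersal, that early defect is enough to account for the lost infection without invoking a second block later. Two independent siRNAs agreeing makes an off-target effect unlikely, and similar cell counts argue against toxicity or differences in density.

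Pericentrin organises microtubules at the centrosome and associates with dynein, so it could help endosomes travel inwards and mature, or support the motor-driven pulling that opens the capsid. Your result would fit either.

Next I'd locate the step. Measure bound virus straight after the cold incubation, internalised virus at about 30 minutes, HA acidification with a conformation-specific antibody at about an hour, and fusion by dequenching of lipid-dye-labelled virions. The most informative single experiment is an acid bypass, in which a brief pH 5 pulse fuses bound virus at the plasma membrane while ammonium chloride afterwards blocks the endosomal route. If that removes the gap between knockdown and control, the defect lies in uptake or the endosomal pathway. If the gap persists despite normal binding and fusion, it points to uncoating itself.

I'd then rescue with siRNA-resistant pericentrin and stain for tubulin and LAMP1, to see whether the effect comes with a general change in microtubule organisation or endosome position.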